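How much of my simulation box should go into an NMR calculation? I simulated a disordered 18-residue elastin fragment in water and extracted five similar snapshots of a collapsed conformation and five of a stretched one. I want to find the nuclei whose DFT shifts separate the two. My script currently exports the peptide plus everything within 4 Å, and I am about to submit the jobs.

Export only the peptide, and use a continuum such as COSMO (ε = 78.4). Every snapshot catches its waters in different places, and with only five per conformation, that noise can swamp most real differences. Your amide proton shifts will run low, but an error shared by both conformations subtracts out.

For all nuclei, divide the gap between the two means by the pooled within-conformation standard deviation, and keep those above 3.29. Not every lab finds this benefit, so try several residues both ways and compare their spreads.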